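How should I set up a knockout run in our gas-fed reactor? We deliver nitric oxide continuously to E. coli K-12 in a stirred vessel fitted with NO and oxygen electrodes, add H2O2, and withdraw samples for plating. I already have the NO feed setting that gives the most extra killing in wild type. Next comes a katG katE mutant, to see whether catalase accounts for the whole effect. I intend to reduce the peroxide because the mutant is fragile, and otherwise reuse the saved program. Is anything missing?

Turn down the NO feed as well. Your saved setting probably won because it inhibited catalase, which takes a lot of NO. Blocking respiration also promotes peroxide damage, but saturates at much lower exposure. Excess NO protects, possibly by binding iron, although that mechanism is unproven. Without catalase, protection can cancel the respiratory effect and give you a false negative, however the NO is delivered.

Use your oxygen electrode to find the lowest feed that stops the mutant consuming oxygen, and note the dissolved NO. Test that level first. Then include zero, levels up to about fivefold higher, and your old setting. Cross these with no peroxide and with doses around the bacteriostatic one, roughly 0.5 mM in buffered LB. Donor concentrations from flask protocols will not convert directly into gas settings.

From the surviving fractions, calculate I = log10[S(both) / (S(NO) × S(H2O2))] and plot it against dissolved NO. Negative values mean sensitization, which may fade or reverse as NO rises. Report no detectable second target only if sensitization is absent throughout.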